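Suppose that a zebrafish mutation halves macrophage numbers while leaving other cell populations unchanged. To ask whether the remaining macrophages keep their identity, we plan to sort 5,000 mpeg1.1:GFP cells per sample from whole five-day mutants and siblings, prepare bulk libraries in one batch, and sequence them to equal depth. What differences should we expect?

Membership of the sample depends on a single reporter, applied to every organ. Reporters often reach beyond the cells for which they were named, and the additional cells are then mistaken for the intended ones. A similar pattern occurs in worms, where a supposedly germline-restricted transgene can be expressed in intestine, possibly through sequences in its introns.

Here, removing macrophages enlarges the share of any other green cells. An illustrative 20% becomes 33%, raising genes unique to them about 1.7-fold. Perfectly normal survivors would seem to be drifting towards other fates.

Expect such a rise, because even five-day larvae contain metaphocytes, dendritic-like cells, NK-like cells and neutrophils that express *mpeg1.1* and pass the fluorescence gates. Their markers should move in groups, such as *cldnh* with *epcam*, or *mpx* with *lyz*. Identity must therefore be established independently of GFP. Either validate a second reporter, such as red *mfap4*, in both genotypes, or sequence single cells and compare summed macrophage counts per biological replicate.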